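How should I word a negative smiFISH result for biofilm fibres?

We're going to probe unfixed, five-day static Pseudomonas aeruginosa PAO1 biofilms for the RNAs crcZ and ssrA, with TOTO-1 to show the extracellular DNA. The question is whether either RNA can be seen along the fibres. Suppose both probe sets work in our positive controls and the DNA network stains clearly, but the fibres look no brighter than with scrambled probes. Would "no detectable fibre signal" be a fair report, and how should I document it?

Yes, that would be fair, and your choice of targets is what settles it.

Blank fibres are misleading when the target is lasB. In mature static PAO1 biofilms, those probes label the fibres only after partial digestion with DNase I. Probes for crcZ and ssrA, however, leave the fibres blank even after digestion, so adding the enzyme would not change your conclusion. These two RNAs may simply be absent from the fibres, although that is unproven.

I would run and document it this way:

1. Prepare replicate biofilms for each target, with scrambled-probe and FLAP-only samples alongside. Run your positive controls with the same batch of reagents.

2. Anneal each primary probe set to its fluorescent FLAP oligonucleotide.

3. Give the biofilms 15 minutes at 22°C in freshly made 40% formamide in 1× SSC, then hybridise them overnight at 37°C.

4. Wash away unbound probe and counterstain for 15 minutes with 2 µM TOTO-1.

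5. Adjust the contrast for the fibres, even if the dead cells then look too bright. Hold the acquisition settings constant between each target and its negative controls.

6. Outline the fibres using the DNA channel alone, leaving out cells. Measure the probe channel within those outlines, so that fluorescence from a neighbouring bacterium isn't credited to a fibre.

7. Plot the value for each biofilm beside the negative controls, and show representative images of both channels. State the strain, age and preparation in the legend, so that readers can see what the result covers.

If the values sit at background as you suppose, write "Neither crcZ nor ssrA probes gave detectable signal on extracellular DNA fibres in five-day static PAO1 biofilms", and move on.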